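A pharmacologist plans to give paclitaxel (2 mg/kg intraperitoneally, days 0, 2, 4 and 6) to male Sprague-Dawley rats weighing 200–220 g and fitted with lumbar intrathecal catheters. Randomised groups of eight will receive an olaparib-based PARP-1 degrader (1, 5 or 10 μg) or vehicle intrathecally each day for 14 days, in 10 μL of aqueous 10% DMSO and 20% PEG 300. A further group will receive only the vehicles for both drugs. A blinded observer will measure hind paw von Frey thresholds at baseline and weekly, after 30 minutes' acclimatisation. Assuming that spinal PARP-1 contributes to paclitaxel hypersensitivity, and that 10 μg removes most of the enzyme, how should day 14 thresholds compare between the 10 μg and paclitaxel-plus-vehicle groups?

The degrader must first travel from syringe to spinal tissue. At 1 mg/mL, some could precipitate, remain in the catheter or be cleared with cerebrospinal fluid. Catheter dead space can rival the 10 μL dose, so a flush matters. However, the premise that most PARP-1 is removed means these losses are not limiting. Removal also leaves little enzyme for the olaparib portion to trap on DNA.

The measured signal then runs from filament to sensory fibre to dorsal horn. Paclitaxel injures peripheral nerves and sensory ganglia, and spinal treatment leaves some of that abnormal input behind. This could limit recovery, but would abolish the benefit only if spinal PARP-1 made a negligible contribution, contrary to the assumption.

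Finally, the signal must become a paw movement. Weakness or sedation could raise thresholds without reducing sensitivity. Catheter injury and solvent exposure are shared by both groups, so a false difference would require a motor deficit caused by the degrader itself, large enough to blunt a simple reflex. PARP-1 is not required for that reflex, and nothing given suggests such toxicity. A rotarod or gait check would document this, but impairment is an unlikely explanation.

At day 14, when paclitaxel hypersensitivity should be well established, the 10 μg group should have higher withdrawal thresholds than the paclitaxel-plus-vehicle group, reflecting reduced mechanical hypersensitivity. Values should move towards those of the vehicle-only controls, with partial recovery more likely than complete normalisation.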